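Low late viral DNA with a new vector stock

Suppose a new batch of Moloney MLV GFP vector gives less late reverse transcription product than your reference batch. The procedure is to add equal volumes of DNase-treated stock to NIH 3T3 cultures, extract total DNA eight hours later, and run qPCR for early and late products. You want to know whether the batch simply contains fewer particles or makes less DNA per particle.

Start with the ordinary checks on dose and recovery. Poor synthesis of long DNA can reflect missing ribonucleotides when Moloney MLV is permeabilized in a tube at 3.3 mM MgCl2, where adding 6.7 mM ATP or CTP alongside IP6 and dNTPs gives full activity. Here, reverse transcription takes place in living cells. Their cytoplasm already supplies millimolar ATP, so there is nothing to supplement.

Measure capsid protein or reverse transcriptase activity in both stocks, then repeat the transduction with matched particle amounts. Use dividing cells at the same density, and normalize viral copies to a cellular gene. Choose vector-specific primers, because mouse DNA contains related endogenous sequences. Include cultures treated with a reverse transcriptase inhibitor to reveal plasmid carryover.

If early and late products both remain low, examine entry and the start of synthesis. If only late products remain low, examine genome integrity and elongation. If matching the input closes the gap, conclude that the batch is dilute and adjust the volume you use.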